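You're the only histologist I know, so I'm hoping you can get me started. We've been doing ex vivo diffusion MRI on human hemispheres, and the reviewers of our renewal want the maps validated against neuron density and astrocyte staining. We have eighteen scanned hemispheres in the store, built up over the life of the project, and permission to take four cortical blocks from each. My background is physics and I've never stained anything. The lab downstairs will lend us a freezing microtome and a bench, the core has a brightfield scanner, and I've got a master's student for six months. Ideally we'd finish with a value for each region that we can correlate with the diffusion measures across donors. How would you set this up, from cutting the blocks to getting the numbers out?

I'd use Nissl staining for neuron density and GFAP immunostaining for astrocytes, but first find out how long each hemisphere has been in fixative. Years in formalin can weaken Nissl and the usual neuronal marker NeuN, while GFAP may even get stronger. Fixation also alters diffusion, so storage alone could create a correlation. The staining effects vary between labs, so spend the first month piloting spare sections from your oldest, middle and newest cases, with coaching from someone downstairs.

Take the same four regions from each donor, in blocks about 5 mm thick, cut perpendicular to the cortical surface. Photograph them in place for matching to the MRI. Sink them in buffered 30% sucrose to prevent ice damage, freeze, and cut at 50 µm, keeping spares in cryoprotectant at -20°C. Three spaced sections per block per stain makes 432, which is manageable.

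Stain one series with cresyl violet on gelatin-coated slides. Stain the other free-floating for GFAP with a peroxidase/DAB kit, starting with antigen retrieval in pH 6 citrate at 80°C for 30 minutes. Titrate the antibody in the pilot, then keep all timings fixed. Mix old and new cases in each batch, including a common reference section and one without primary antibody. If old cases stain weakly, try pH 9 retrieval or another antibody.

If neurons are hard to tell from glia on Nissl, try NeuN with Abcam's mouse ab104224 at 1:5,000, after heating sections in tubes of citrate in boiling water for 20 minutes. It can work after two decades in formalin, whereas the rabbit ab177487 can fail within five years. Check it on your oldest case before committing.

Scan with fixed settings, outline the cortex in QuPath on coded slides, and measure GFAP-positive area fraction, since DAB darkness isn't proportional to protein. Neurons overlap in thick sections, so count them with an optical disector (sampling through the depth) if the core has a stereology microscope, correcting for shrinkage. Otherwise, have part of each block paraffin sectioned at about 8 µm, and validate automated neuron counts per mm² against hand counts. Decide this before freezing.

Finally, average to one value per block and extract diffusion values from the matching cortex, avoiding edge voxels. For each stain, fit a mixed model with region, fixation time and postmortem interval, plus donor as a random effect, because your 72 blocks represent only eighteen independent brains.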